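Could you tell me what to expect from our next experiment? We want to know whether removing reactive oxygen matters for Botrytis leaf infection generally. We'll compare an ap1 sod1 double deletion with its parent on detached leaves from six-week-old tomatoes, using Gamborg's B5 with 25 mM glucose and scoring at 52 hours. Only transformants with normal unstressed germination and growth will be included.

One might fear that a double mutant is simply sickly, but your growth and germination requirement addresses that.

Notice instead that one artificial setting is standing in for every situation the organism meets. Reduced capacity costs little until the workload approaches what remains. Cell biologists see this on depleting one protein that moves cargo towards the cell surface: lightly loaded cells barely slow, while heavily loaded ones clearly do, probably because a related protein can cover only modest traffic.

For your fungus, the workload would be the host's oxidative burst. Whether detached tomato produces less is untested, but it does largely hide these defects. Expect mild impairment at most, which could wrongly persuade you that detoxification hardly matters. On attached Arabidopsis, most inoculations with this mutant may produce no lesion.

Add attached bean, Nicotiana benthamiana and Arabidopsis to the same runs. Include the single mutants too, since even ap1 alone is weakened on the first two. Record lesion frequency as well as size, and test strain × host. Then inoculate normal Arabidopsis and a line that cannot properly activate the burst enzyme RBOHD. Divide the mutant-to-parent ratio on impaired plants by that on normal plants. A value whose confidence interval lies above one supports preferential rescue, which you should expect to be partial.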